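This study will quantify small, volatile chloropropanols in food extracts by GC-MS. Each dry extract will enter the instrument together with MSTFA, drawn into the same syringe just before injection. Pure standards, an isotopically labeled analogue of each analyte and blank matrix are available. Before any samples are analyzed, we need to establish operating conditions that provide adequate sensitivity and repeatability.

Inlet temperature will be the primary variable. The customary 200–250 °C probably sweeps out MSTFA, which boils near 130 °C, before it has fully reacted. We anticipate the best response near 100 °C, but laboratories' findings are mixed and the optimum requires local confirmation.

1. A reference will be made from equal volumes of standard and MSTFA, held in an unpierced vial at 70 °C for 60 minutes.

2. We will inject 1 µL MSTFA, 0.2 µL air and 1 µL standard at 70, 100, 130, 180 and 250 °C, in quadruplicate, with 60 seconds splitless.

3. The endpoint will be apparent yield: co-injection area per amount injected, divided by reference area per amount injected. Internal standard ratios conceal losses and will not guide selection.

4. The limiting analyte's yield and precision will determine the setting. Yields below half are expected.

5. Where hardware permits, we will evaluate a 2 °C/s inlet ramp from 60 to 250 °C with 120 seconds splitless, which should give half or more.

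Quantification will use labeled analogues added before extraction and identically injected calibrants. Matrix spikes will verify the reporting limit.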